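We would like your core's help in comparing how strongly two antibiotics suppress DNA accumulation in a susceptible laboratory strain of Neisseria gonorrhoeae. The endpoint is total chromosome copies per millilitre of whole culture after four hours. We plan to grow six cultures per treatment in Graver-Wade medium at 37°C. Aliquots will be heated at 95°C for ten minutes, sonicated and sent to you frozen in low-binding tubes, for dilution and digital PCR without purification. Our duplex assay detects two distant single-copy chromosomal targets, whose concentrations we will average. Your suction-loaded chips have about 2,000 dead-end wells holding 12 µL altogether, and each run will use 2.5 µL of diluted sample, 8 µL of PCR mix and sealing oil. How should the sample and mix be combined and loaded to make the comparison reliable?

Our natural choice is to premix, since dead-end wells cannot even out their contents afterwards. Loading sample and mix in succession could give different wells different shares of each.

Could the crude lysate mislead us? Dilution should ease inhibition, which endpoint PCR tolerates fairly well. Sonication should separate the multiple chromosomes in each gonococcus. Heating can separate strands and inflate counts up to twofold, but with identical handling that should largely cancel between treatments. Antibiotics may shift the balance between distant loci, which we will see in the two channels before averaging.

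The volumes are harder to dismiss. We supply 2.5 + 8 = 10.5 µL to wells holding 12 µL, so at most 10.5/12 = 87.5% of their capacity receives reaction. Oil presumably takes the rest. If every well is equally underfilled, the error cancels in our comparison. But suction might fill some wells completely and leave others with little or none. An oil-filled well could then pass for a negative, and because the Poisson correction is nonlinear, we would undercount the richer sample more. The antibiotics would look too similar, even with six replicates agreeing nicely.

We could map the filling on every chip, but a little extra reagent spares us having to trust that the shortfall is shared evenly. Scaling by 1.4 keeps the composition unchanged: 2.5 × 1.4 = 3.5 µL of sample and 8 × 1.4 = 11.2 µL of mix, giving 3.5 + 11.2 = 14.7 µL.

So we should premix those larger volumes thoroughly, load by suction, and let oil follow only once the wells are full. Our one precaution is to image a passive reference dye and exclude empty or partly filled wells, since channel losses are unknown. We can then be fairly confident of a reliable treatment ratio, though less so of absolute chromosome numbers.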